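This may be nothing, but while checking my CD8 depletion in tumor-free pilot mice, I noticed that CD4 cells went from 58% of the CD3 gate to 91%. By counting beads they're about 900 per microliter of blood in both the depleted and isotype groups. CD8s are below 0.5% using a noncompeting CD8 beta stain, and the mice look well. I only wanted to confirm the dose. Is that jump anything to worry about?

No, that jump is just what a successful CD8 depletion looks like. You've removed the CD8 cells from the CD3 gate, so the same number of CD4 cells now makes up a larger share of it. Your bead counts confirm that they haven't expanded.

The arithmetic fits, too. At 58%, 900 CD4 cells implies about 1,550 T cells per microliter, and at 91% it implies about 990. The missing 560 or so is a reasonable CD8 count, and the remaining 90 will be mostly double-negative cells, such as gamma delta T cells and some NKT cells.

With CD8s below 0.5% on a noncompeting stain, your dose is confirmed, so go ahead with it. Report absolute counts alongside percentages, and in the main study check a few tumors at endpoint, since depletion there can be less complete than in blood.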